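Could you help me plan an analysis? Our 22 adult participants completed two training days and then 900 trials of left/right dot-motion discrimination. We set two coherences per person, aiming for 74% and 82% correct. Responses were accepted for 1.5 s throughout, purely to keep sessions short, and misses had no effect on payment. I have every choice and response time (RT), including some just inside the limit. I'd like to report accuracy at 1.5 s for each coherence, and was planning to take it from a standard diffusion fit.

Your participants have had ample time to learn that limit, and it may shape their decisions whatever your reason for setting it. People can reduce the evidence they require as an unpenalized window runs out. I would expect hardly any misses, with both coherences declining gradually to approximately 50% at 1.5 s. A standard fixed-bound fit with drift variability levels off instead, and can overshoot by around 20 percentage points. The literature is divided, so use this plan to check my expectation.

1. Tabulate misses by participant and coherence. Something like one in a hundred or fewer would suit this account.

2. For each participant and coherence, fit the unbinned outcomes with logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Impose b1 ≥ 0 to handle early guessing. Step through candidate breakpoints a and retain whichever minimizes squared error.

3. Convert each fit at RT = 1.5 to a probability, and report group means with confidence intervals. This answers your question. Averaging the slowest responses would give too high a figure, since most precede the limit.

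4. Read the slope, endpoint and misses jointly. A steep drop to near chance with few misses points to a falling evidence requirement. Fixed bounds need so much drift variability to get that low that they time out too often.

5. Fit your standard model and a rival in which both accumulators receive identical, growing urgency, which amounts to collapsing the bounds. Include drift variability in each. Leave the urgency's offset and shape free, as the optimal form may not describe your participants.

6. Compare BIC, but also make each model reproduce the misses and late accuracy. Those sparse trials contribute little to the likelihood.

7. Validate the endpoint, which assumes gradual change. Inspect the RT tail for a last-moment spike, then repeat steps 2 and 3 on synthetic fixed-bound data. A spike, or a spurious fall to chance, means you should treat the estimate cautiously.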